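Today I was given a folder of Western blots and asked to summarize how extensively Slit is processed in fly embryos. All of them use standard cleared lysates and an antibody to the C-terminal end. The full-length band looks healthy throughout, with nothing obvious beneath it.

These images arise from whatever detergent dissolves, so an absent fragment cannot quantify cleavage. Labs inexplicably differ, seeing it near 80 kDa without collagenase or near 40 kDa mainly after digestion. I will check ours at both sizes and probe for the 150 kDa N-terminal partner. If the C-terminal piece stays missing, I will blot dissociation medium and hot SDS extracts of insoluble pellets, then test matrix retention by comparing dissociated cells with and without collagenase. Only afterward will I weigh degradation or lack of cleavage.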